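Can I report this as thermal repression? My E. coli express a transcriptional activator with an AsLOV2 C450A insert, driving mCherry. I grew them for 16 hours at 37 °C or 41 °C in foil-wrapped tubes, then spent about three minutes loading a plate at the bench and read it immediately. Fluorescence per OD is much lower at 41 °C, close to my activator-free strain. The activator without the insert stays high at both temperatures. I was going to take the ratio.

Yes, take the ratio. Subtract the medium blanks, divide each culture's fluorescence by its OD, and calculate fold repression as the 37 °C value divided by the 41 °C value. Show the replicate spread and both control strains alongside it.

Light would complicate this reading if the cells had spent hours under blue illumination. C450A hybrids can still switch off under a few watts per square metre sustained overnight, which would lower the 37 °C reference and hide part of the thermal response.

Your tubes were in foil throughout growth, so that exposure never happened. Three minutes of room light is the sort of handling C450A tolerates. Besides, the mCherry you measured had accumulated over the preceding hours, and its level would hardly change while you loaded a plate.

The insert-free activator stays high at 41 °C, which argues against general heat damage to the reporter or the activator itself. You can report insert-dependent thermal repression, with no light correction or repeat experiment.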